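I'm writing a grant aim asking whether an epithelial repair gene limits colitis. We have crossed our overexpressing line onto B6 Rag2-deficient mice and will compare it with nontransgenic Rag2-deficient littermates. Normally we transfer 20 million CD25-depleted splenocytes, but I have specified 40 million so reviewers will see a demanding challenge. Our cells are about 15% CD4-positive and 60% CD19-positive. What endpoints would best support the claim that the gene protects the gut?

Your claim needs sick littermate controls, and the dose you chose may keep both genotypes healthy. It delivers 6 million CD4 cells and 24 million B cells. Together with the few CD25−Foxp3+ cells left after depletion, that is enough to regenerate effective regulatory T cells. The same mixture at half the dose usually fails to do so.

Write the aim around 20 million splenocytes. For every batch, measure CD4, CD25, Foxp3 and CD19, and set the total to 3 million divided by the CD4+CD25− fraction. For an arm with more T cells, propose 6–10 million purified CD4 cells, which still cause disease because the supporting B cells are absent.

Make day 28 histology the primary endpoint, since weight gain can mask severe colitis. Add the Foxp3+ share of blood CD4 cells at days 14 and 28 as supporting information.

These dose boundaries are provisional and may depend on your microbiota. Test any altered inoculum against your normal one in nontransgenic recipients before using the transgenic animals.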